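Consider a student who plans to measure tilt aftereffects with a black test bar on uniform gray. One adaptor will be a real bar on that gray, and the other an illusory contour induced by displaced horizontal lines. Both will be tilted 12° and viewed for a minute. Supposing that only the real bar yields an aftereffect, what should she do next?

The conditions differ in whether the scenery stays the same from adaptation to test. Changing it tends to diminish an aftereffect, even with mean luminance unchanged. Context-specific adaptation is a possible explanation, though the mechanism is unsettled.

The real bar keeps its scenery, whereas the illusory contour's lines disappear. The design therefore handicaps illusory transfer, and its apparent absence would not establish separate pathways.

She should retest with the bar embedded in lines resembling the inducers. These retain the original orientation, width, spacing and luminance, but have no displacement and lie midway between the adaptor's lines. Gray and short vertical lines, equated in mean luminance, provide mismatched comparisons. For each background, she fits the orientation judged clockwise half the time, before and after adaptation, and takes the difference. Transfer concealed by gray should appear as a larger difference on the matched lines.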